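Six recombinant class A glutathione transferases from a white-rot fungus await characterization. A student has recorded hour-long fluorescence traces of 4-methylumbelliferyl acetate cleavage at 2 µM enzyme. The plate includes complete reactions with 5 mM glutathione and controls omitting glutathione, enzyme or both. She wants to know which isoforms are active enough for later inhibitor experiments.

Enzymes of this fungal class can cleave the ester slowly even when glutathione is absent. Its addition boosts certain isoforms and leaves others undetectable, so treating the omission wells as negatives undercounts usable enzymes. Calculate two rates per isoform instead. Subtract the enzyme-free glutathione slope from the complete reaction, and subtract the slope with both omitted from the glutathione-free enzyme reaction. Either difference, if clearly positive, indicates activity. Check a mock purification for contaminating esterase, then use inhibition of the glutathione-free rate to report ligand binding.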